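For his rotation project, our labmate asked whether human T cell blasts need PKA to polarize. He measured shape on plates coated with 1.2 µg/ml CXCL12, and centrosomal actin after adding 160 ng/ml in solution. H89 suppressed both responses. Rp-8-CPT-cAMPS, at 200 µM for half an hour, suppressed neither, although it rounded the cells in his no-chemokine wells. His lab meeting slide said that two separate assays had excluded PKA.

Both assays share a weakness. Each pits a fixed amount of Rp against however much cAMP the stimulus generates. The concentration needed for half inhibition is approximately Ki × (1 + [cAMP]/Ka), where Ki is the inhibition constant and Ka is the half-activating cAMP level. H89 acts at the ATP site, so the drugs can disagree even when PKA is responsible. His rounded controls suggest that Rp was working until he stimulated the cells.

1. Above all, he should weaken the stimulus. With Rp unchanged, he should titrate the coating down through 0.3 to 0.4 µg/ml and, separately, the soluble ligand through 40 to 50 ng/ml. Vehicle cells must still polarize convincingly.

2. He should pair every treatment with its own no-chemokine well, so that baseline rounding is not mistaken for blockade. For shape, he should measure 4 × area/(π × major axis²) at around five minutes and ask whether Rp narrows the gap within the pair.

3. He should film cAMP and PKA reporters, one frame every ten seconds, after adding soluble CXCL12. In CEM T cells this Gi-coupled signal causes a prompt, modest, transient cAMP increase that partly depends on calcium. A 30-minute pretreatment with 20 µM BAPTA-AM will probe that in his blasts. Forskolin would mislead him, since sustained high cAMP rounds T cells.

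4. He should return to full CXCL12 after an hour in 20 µM cell-permeant Ht31 or its inactive control. Ht31 detaches type II PKA from anchoring proteins without competing with cAMP.

Early PKA activation, inhibition by Rp at reduced stimulation and agreement from Ht31 would together show a contribution. He should present both doses and leave the question open until then.

Little beyond the H89 effect is established in primary cells, and competition remains an inference. His reporters can check whether cAMP rises and PKA breaks through Rp. Polarization despite silenced PKA would justify pursuing other H89 targets.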